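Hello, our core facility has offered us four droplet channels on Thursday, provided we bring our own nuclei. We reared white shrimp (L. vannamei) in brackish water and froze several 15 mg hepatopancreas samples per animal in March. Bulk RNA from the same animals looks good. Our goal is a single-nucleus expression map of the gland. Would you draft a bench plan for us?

The key decision is to use no Tween-20, although standard recipes include it. Your samples will shed their nuclei on thawing in buffer, and detergent can then make them unfit for sequencing, however good the RNA was.

Beforehand, prepare 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Use this at half strength, with 0.01% BSA for buffer A and 40 U/mL RNase inhibitor for buffer B.

On Thursday, transfer each frozen sample into 1 mL of ice-cold A. Mince for 60 seconds and pipette for 30 seconds apiece with a P1000 and a P200. Go straight through 40 µm and then 20 µm filters to clear debris. Chase with 1 mL of A, add 3 mL of B, and spin for five minutes at 500 g and 4°C. Resuspend in 300 µL of B.

Rehearse on an extra sample on Tuesday, because the supporting evidence is limited. Stained nuclei should look smooth and whole. If they are torn, handle them more softly.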